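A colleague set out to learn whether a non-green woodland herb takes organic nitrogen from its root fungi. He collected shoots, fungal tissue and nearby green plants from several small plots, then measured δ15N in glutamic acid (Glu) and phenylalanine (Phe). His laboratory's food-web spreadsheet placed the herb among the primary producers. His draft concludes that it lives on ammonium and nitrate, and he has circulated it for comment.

Most analysts would begin as he did, by converting Glu minus Phe into a trophic position. However, that requires Phe to retain its source value. In fungus-feeding plants, expect Phe to climb roughly 10–20‰ above the fungus, with Glu nearly unchanged. This cancels the Glu increase that occurred within the fungus, so his result cannot establish inorganic nutrition.

He can reanalyse the data he already has. Within each plot, he should subtract the green plants' mean δ15N from the herb's, once for Glu and once for Phe. He should then repeat both subtractions using the fungus as the baseline. Organic uptake is supported if both amino acids exceed the green plants by clearly more than their scatter, and Phe exceeds the fungus by more than Glu does.

Before redrafting, he should check that the shoots were of similar age and that bulk δ13C, δ15N and nitrogen concentration agree with his interpretation. The expected fungal offsets rest on little evidence, so his own fungal measurements matter. Claiming proof of transfer would require a tracer.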